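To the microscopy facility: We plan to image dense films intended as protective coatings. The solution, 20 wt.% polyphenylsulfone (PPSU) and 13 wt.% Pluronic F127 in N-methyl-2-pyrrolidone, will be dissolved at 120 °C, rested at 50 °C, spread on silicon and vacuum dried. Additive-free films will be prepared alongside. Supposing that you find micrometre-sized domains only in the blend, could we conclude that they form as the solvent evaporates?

Dust and imaging artefacts are the usual worry, but your additive-free films should expose those.

What concerns us is that a warm rest is being trusted to deliver a uniform starting liquid. Two polymers sharing a solvent can become less compatible as the temperature rises, and then heat maintains the very separation that it was meant to remove. Your solution behaves this way, so it would reach the silicon already in two phases. You could end up crediting evaporation with structures that began in the flask.

At your composition, the mixture is two-phase from 20 °C to about 200 °C, so no other warm rest will help. Finish all heating, cool, and gently remix any layers. Chill the sealed flask to about −16 °C, trying overnight first, and let it return unaided to 20–25 °C. It should then be clear, and it demixes slowly enough to be spread. Check for haze and gel lumps, coat promptly on unheated silicon, and keep a spare aliquot beside the films to see whether it clouds before they dry.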